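**Class notes: When the reference misbehaves**

A hasty reader of a Fura-2 recording may take a quickly falling trace for rapid calcium removal. But the trace divides signals excited at two wavelengths, and these can fade at different rates. Downward drift then makes recovery look faster, even though the cell has done nothing different.

In a virus-free influenza assay, a reporter facing a competitor is scored against its own output when alone. Adding polymerase can lower both readings, the solo one by more, possibly because a required partner becomes scarce. The score improves although the reporter makes less light.

Both corrections assume that an unwanted influence acts equally above and below the fraction bar. Any inequality survives as a false effect.

**Exercise**

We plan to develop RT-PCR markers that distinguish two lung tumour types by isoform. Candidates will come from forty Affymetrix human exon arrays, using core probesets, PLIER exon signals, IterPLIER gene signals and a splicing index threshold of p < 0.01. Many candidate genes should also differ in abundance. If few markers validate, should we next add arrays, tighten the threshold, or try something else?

**Solution**

Exon signal is the numerator, gene signal is the denominator, and abundance is the influence meant to cancel. A denominator that overreacts makes exons seem skipped wherever genes rise and included wherever they fall. RT-PCR would then be chasing isoform switches that do not exist. More arrays would only measure the error more precisely, and it survives stricter thresholds.

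This overreaction is a known property of IterPLIER gene estimates relative to PLIER exon estimates. Unlike dye fading, it can be avoided by recomputing from the raw files, so first summarise both levels with RMA. Check that the index is nearly uncorrelated with gene fold change. Count skipped and included exons separately in rising and falling genes, expecting splits between about 30:70 and 70:30. Then choose fresh candidates and test those by RT-PCR, since removing the bias does not guarantee individual calls.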